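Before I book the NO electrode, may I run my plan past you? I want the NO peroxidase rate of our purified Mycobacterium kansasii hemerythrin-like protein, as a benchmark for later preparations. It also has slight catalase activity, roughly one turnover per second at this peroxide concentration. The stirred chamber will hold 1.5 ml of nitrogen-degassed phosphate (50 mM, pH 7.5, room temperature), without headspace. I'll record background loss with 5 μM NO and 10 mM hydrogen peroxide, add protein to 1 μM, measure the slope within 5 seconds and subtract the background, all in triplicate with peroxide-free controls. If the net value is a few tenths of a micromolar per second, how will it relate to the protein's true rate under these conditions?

The electrode reports dissolved NO, so I need to ask what else could remove NO once the protein goes in.

My first candidate is oxygen from the catalase activity. At 1 μM protein and one turnover per second, at most about 5 μM oxygen accumulates in five seconds. NO autoxidation is second order in NO and first order in oxygen, with a constant for NO loss of roughly 8 × 10⁶ M⁻² s⁻¹. With both at 5 μM, that gives about 0.001 μM per second. If the protein had no peroxidase activity, I would therefore see an almost flat net trace from this route. Even air-saturated buffer would give only about 0.05 μM per second. Neither the background nor the peroxide-free control captures this oxygen, but it amounts to under one percent of the signal. Peroxide depletion is also negligible.

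Next I consider NO binding to the iron centre, or reacting with oxygen carried in with the protein. Binding could remove around a micromolar, which is comparable to the loss over five seconds, but it would be a finite burst and should show in the peroxide-free controls. Direct reaction with peroxide, leakage and electrode consumption are covered by the background, while any steady peroxide current changes the offset rather than the slope.

Finally, I consider timing. At 0.3 μM per second, about 30 percent of the NO disappears in five seconds. If the enzyme is unsaturated, the average slope could be roughly 15 percent below the initial rate, and electrode lag could lower it somewhat further. That is a modest bias with a fast-responding sensor.

I would take the net value as a good estimate of the true NO peroxidase rate under these conditions, perhaps slightly low, corresponding to a few tenths of a turnover per second. Book the electrode, and keep the concentrations, sensor and fitting window the same for later preparations.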